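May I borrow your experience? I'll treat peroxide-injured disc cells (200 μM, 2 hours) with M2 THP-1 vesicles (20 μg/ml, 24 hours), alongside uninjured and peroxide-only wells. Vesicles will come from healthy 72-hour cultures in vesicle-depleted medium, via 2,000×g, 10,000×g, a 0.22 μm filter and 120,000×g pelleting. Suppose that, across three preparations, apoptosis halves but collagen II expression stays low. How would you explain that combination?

Most likely the vesicles keep the cells alive without restoring matrix production. Survival signalling can blunt caspase activation within hours, whereas collagen II depends on SOX9 activity, which oxidative stress and inflammatory signalling can suppress for days. The rescued cells may also be the most damaged ones, and some may be senescent, so 24 hours is early to expect recovery.

Could fragments of broken macrophages be responsible? Healthy cultures release relatively little debris, and your clearing spins and filter remove most of that, so it's an unlikely source of a repeatable halving. I'd read this as protection from apoptosis, with matrix recovery either slower or needing a separate signal.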